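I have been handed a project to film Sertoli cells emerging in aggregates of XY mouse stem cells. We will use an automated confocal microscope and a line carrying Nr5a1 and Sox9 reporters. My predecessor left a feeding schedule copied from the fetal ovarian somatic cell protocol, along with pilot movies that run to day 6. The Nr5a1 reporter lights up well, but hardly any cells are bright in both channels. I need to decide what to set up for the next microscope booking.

The day 4 feed contains no WNT inhibitor. Without one, even XY cells take the ovarian route, so longer exposures would not reveal the population I want.

I will add 20 μM IWR1 on day 4, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, in medium with 10% KnockOut Serum Replacement. The customary 2 μM is tenfold below the dose known to work, and I do not know the minimum.

I am tempted to drop BMP4 because it favors ovarian fate in embryos. However, functional Sertoli-like cells form with it present, and removing it is untested. Raising FGF9 would not replace the inhibitor. The early CHIR99021 stays too, since it drives Nr5a1 induction.

The booking must run to about day 8, because differentiation is unfinished on day 6. I will film wells without IWR1 alongside, expecting almost no double-bright cells there. Afterward I will stain for AMH and PAX8, since Pax8-positive supporting-like cells also express Sox9 and could inflate my count. The movies alone will not establish function.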